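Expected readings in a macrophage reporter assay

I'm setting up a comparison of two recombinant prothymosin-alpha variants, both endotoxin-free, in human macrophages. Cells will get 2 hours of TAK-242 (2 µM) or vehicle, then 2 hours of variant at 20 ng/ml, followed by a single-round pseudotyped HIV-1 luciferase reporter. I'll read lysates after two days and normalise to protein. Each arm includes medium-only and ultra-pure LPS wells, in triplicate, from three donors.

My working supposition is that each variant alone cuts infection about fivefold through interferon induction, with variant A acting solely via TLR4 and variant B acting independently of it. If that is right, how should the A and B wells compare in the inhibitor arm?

TAK-242 binds the intracellular domain of TLR4 and prevents adaptor recruitment, blocking both MyD88 signalling and the TRIF pathway that induces interferon. Two hours at 2 µM should give near-complete inhibition before the variants arrive.

Could it also weaken antiviral responses generally, making any variant look TLR4-dependent? That would require it to inhibit other sensors or signalling downstream of the interferon receptor, and at this concentration it is selective for TLR4. Your design also covers the possibility: retained protection by B would show that the interferon response still works, while the inhibitor-treated medium-only wells account for any shift in baseline infection. Loss of LPS protection will confirm the blockade.

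Relative to each donor's medium-only wells in the inhibitor arm, A should therefore return to about 100% luciferase activity, while B should stay near 20%. With vehicle, both should be near 20%. With TAK-242, the A wells should read roughly five times higher than the B wells.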